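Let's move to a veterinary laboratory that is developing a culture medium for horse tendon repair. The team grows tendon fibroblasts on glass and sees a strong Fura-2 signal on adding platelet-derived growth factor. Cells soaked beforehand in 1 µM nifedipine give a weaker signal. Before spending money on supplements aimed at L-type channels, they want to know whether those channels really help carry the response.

Ask yourselves what happened during that soak. Nobody knows, because the camera was off. Nifedipine can push Ca²⁺ up by itself in some non-excitable cells, including lung fibroblasts. A cell that starts higher, or has already spent some stored Ca²⁺, can then look inhibited. The evidence is slim, and I can't tell you whether horse tendon cells behave this way, so the team has to look.

Their first job is to see whether voltage opens anything. They should apply about 50 mM KCl, taking out the same amount of NaCl, and afterwards give growth factor to prove the cells can respond. If responsive cells ignore potassium, L-type channels are a poor bet.

Suppose potassium does evoke entry. Now they take fresh coverslips and start the camera before the drug arrives. They record two minutes in plain buffer and keep recording through five to ten minutes of 1 µM nifedipine, then do the same with vehicle. Ultraviolet light destroys the drug, so they wrap the reservoir and take only brief image pairs every five to ten seconds.

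For every cell, they correct for background, divide the 340 signal by the 380 signal and subtract the average ratio from before the drug. Does that difference climb beyond noise and vehicle? Does 340 go up while 380 goes down? Then nifedipine is raising Ca²⁺, and it cannot answer their question. You can't subtract the problem away, because arithmetic won't refill a store. They would need depolarisation plus a blocker from another chemical family, also watched alone.

If nothing moves, they add growth factor on top of the drug and compare peak and plateau with that day's vehicle runs, counting each coverslip once. They should believe in L-type involvement only if a blocker that is quiet alone cuts both the potassium and growth factor responses. Failing that, they should remove and restore external Ca²⁺ to explore store-operated and TRP channels.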